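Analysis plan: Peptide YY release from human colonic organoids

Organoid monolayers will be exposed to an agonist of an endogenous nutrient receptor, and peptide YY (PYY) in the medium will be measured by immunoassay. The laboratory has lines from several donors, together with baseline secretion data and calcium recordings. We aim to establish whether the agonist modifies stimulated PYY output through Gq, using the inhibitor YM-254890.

Most investigators would begin with forskolin/IBMX, reasoning that raising cAMP directly bypasses Gq. However, in GLUTag cells even 100 nM YM-254890 depresses the GLP-1 response to that mixture, which can be mistaken for an action on the receptor's pathway. The response to 300 nM phorbol 12-myristate 13-acetate (PMA) is preserved. Whether organoids behave likewise is uncertain, so stimulus selection will precede hypothesis testing.

We will identify the lowest inhibitor dose that nearly eliminates agonist-evoked calcium signals. Agonist-free monolayers will then receive 300 nM PMA, 50 mM KCl or forskolin/IBMX (10 µM each), following 15–30 minutes of inhibitor or vehicle. A stimulus qualifies only if its PYY response is spared and a subsequent check shows a measurable agonist effect. PMA will be considered first.

The main experiment will cross basal, stimulus and stimulus-plus-agonist conditions with both pretreatments. For each donor and pretreatment, we will calculate 100 × (PYY with stimulus and agonist / PYY with stimulus − 1), reporting raw concentrations alongside. Movement toward zero with inhibitor will support a Gq contribution.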